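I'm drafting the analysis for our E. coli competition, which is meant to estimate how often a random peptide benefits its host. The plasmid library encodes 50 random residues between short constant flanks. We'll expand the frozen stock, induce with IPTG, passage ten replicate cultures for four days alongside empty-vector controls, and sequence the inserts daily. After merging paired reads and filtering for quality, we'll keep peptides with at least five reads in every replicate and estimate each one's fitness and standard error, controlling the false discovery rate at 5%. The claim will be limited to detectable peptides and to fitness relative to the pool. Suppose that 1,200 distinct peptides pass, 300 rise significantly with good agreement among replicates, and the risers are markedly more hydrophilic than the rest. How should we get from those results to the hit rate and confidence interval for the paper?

The tempting calculation is 300 out of 1,200, or 25%, with a binomial interval of roughly 23% to 28%. That treats every distinct peptide as a separate random draw, but your pipeline establishes only that their sequences differ.

An abundant clone will generate many reads with a single substitution from PCR or sequencing, and real variants can arise during library amplification. Quality filtering will not remove errors that were copied faithfully before sequencing. Nor will requiring five reads in every replicate, because common errors from an abundant parent recur in every sample. When that parent rises, its variants rise with it, and successful parents are especially likely to lift their variants over your threshold.

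This could explain both reassuring observations. Replicates would agree because they follow the same parents, and risers would look hydrophilic if a few hydrophilic parents each contributed dozens of near copies. A real advantage for hydrophilic peptides is plausible too, but these counts cannot distinguish the two. False discovery control does not help, since the variants' reads really are increasing.

Your limits on the claim already address undetected clones and the difference between beating the pool and beating empty vector, provided the paper keeps that wording. Ten replicates also make drift an unlikely explanation for consistent rises. What remains unknown is how many independent inserts you have. I think inflation is a serious risk, though I cannot tell its size from these totals.

Fortunately, unrelated random sequences of 50 residues should almost never resemble each other closely, so families will be easy to recognize. Cluster the nucleotide reads over the variable region before applying the count filter, sum counts within each family, and refit fitness and false discovery control at that level. Report rising families over all detectable families with a Wilson interval, and redo the hydrophilicity comparison with one sequence per family. If nearly all 1,200 remain separate, 25% stands. If they collapse to a few dozen, the estimate may shift greatly and the interval will be much wider.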